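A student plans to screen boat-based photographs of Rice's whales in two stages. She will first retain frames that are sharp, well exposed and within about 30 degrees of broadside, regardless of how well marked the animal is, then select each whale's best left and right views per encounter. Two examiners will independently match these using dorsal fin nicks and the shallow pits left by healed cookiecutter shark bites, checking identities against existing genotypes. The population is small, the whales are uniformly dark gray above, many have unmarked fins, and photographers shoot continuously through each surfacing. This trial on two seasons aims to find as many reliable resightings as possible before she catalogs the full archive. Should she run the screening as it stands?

The aim is to find as many reliable resightings as possible, so I need the screen to keep the frames that carry identity. Judging quality regardless of markings avoids favoring distinctive animals. Independent examiners and genotypes guard against false matches, and keeping left and right views covers both sides.

Fin nicks are features of the outline, so a sharp broadside frame should show them well. But many of these whales have unmarked fins, and their identities will rest on the pits. A shallow depression in uniformly dark skin offers little color contrast. I expect it to show mainly through shadow or reflection, which depends on the angles between sun, skin and camera. As the whale arches and rolls, a pit could appear in one frame and vanish in the next. The revealing frame might be oblique or partly glaring, and different frames will expose different stretches of flank.

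The first stage could therefore reject the most informative images, and the second could discard complementary ones. If the screen works, she will get confirmed matches and some unmatched whales. If it loses the pits, she will also get confirmed matches, mostly from fins, and some unmatched whales. The examiners would agree because both see the same reduced set. Genotypes could expose missed matches among sampled animals, but would not show that the evidence lay in discarded frames. She might wrongly decide that pits are of little use and carry that decision into the whole archive.

I don't know how large the loss would be, but it would fall on the whales that are hardest to identify. Continuous shooting means the extra views already exist, and neighboring frames can tie an oblique view to the right animal, so using them costs only review time.

I would have her change the screening before running it. She should keep the best broadside views as references, then search each full surfacing sequence, including frames failing the angle or exposure criteria, and give both examiners any that clearly reveal additional pits.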